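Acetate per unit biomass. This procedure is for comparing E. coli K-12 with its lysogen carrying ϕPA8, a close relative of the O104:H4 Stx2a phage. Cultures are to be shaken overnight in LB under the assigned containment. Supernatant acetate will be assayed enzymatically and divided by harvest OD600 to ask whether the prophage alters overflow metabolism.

1. Follow triplicates of both strains for 24 hours. Some lysogens of this group grow normally, then drop to around 10–30% of parental OD, which alone inflates acetate per OD roughly three- to tenfold.
2. Compare stx2a/gapA by qPCR in exponential starters and final cultures. Falling OD with a thousands-fold increase points to probable phage lysis.
3. Choose the denominator from the curves, since OD after a crash understates the biomass grown. Keep the overnight harvest if OD holds. Otherwise, measure acetate and OD in both strains before the decline.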